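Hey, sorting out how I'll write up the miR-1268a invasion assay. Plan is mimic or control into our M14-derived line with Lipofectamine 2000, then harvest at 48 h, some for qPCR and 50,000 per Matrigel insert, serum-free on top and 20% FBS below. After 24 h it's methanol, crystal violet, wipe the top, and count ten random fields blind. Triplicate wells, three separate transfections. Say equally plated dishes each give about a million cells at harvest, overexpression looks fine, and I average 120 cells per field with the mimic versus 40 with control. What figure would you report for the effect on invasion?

The thing I'd weigh first is whether the mimic just makes the cells divide faster, since that would also put more of them under the membrane. Your harvest counts speak to that: equally plated dishes reach the same million cells after 48 h, and you then load equal numbers. To turn 40 into 120 by growth alone, the mimic cells would need about 1.6 extra doublings in the 24 h assay, starting in serum-free medium, after showing no advantage over the previous two days. That isn't credible, so I'd take the difference as invasion.

Average the fields within each well and the wells within each transfection, then calculate the spread and statistics with the three transfections as your replicates. Mention the matching harvest counts alongside the qPCR confirmation.

I'd report that the miR-1268a mimic increased Matrigel invasion about threefold over control (120 versus 40 cells per field at 24 h, n = 3 independent transfections).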